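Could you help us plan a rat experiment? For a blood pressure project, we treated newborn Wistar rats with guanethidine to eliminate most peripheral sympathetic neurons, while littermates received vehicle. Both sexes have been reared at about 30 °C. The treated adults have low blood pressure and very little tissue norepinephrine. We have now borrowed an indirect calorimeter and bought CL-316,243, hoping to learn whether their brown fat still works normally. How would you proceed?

The usual approach is to inject CL under pentobarbital for a quiet trace, but that could make your treated rats look deficient even if their fat is healthy. Thermogenesis needs extra oxygen from the heart and lungs. The anesthetic depresses both, and sympathectomized animals probably cannot make up for it. Matching doses or adding saline controls leaves this bias in place.

The concern rests on limited mouse evidence, without direct proof of the mechanism. Treat the amounts and timings below as mouse starting values to pilot in rats.

1. Keep the rats awake throughout calorimetry. This is the most consequential choice.
2. Weigh them and record each alone through about 90 minutes of acclimation. Mice are tested at 33 °C to suppress cold-driven heat production, but rats may overheat there, so establish a suitable thermoneutral setting.
3. Give saline first to learn how each animal reacts to being injected. Wait for expenditure to settle, using the same piloted delay in both groups.
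4. Give CL at 1 mg/kg under the skin and follow the response for about three hours.
5. Average expenditure over a shared window, initially 40–180 minutes, that avoids both injection peaks. Subtract the settled baseline.
6. Fit `induced expenditure ~ treatment * sex + body mass`. Estimate the treatment effect for males and females separately, and see whether activity could account for it.
7. Test the fat outside the animal. Prepare fresh collagenase digests and measure steady basal oxygen use, then add CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM) in that order. Run treated and control samples side by side, switching chambers for the repeat.
8. Present basal and basal-normalized respiration. Weigh the depots and measure UCP1 and respiratory chain proteins too, since responsiveness alone does not establish total capacity.

If the rats respond poorly but their tissue is normal, look beyond brown fat for the cause. Meanwhile, keep them in warm housing, because a cooler room would let the controls recruit brown fat and create a real tissue difference.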